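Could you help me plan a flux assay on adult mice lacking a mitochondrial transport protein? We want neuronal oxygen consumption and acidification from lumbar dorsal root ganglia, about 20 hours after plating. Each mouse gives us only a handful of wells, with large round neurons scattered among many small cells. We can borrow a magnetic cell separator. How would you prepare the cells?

Hold off on the separator, which could cost you scarce neurons. In comparable rat cultures, the small cells can supply little of either signal, despite glia's glycolytic reputation. Mice need their own check.

For both genotypes, plate on bare plastic and soon flush the loosely attached neurons from spare wells. Run all wells together next day, then stain with NeuN and DAPI to verify that flushing spared the other cells. Divide each background-corrected flushed rate by its non-neuronal count, then multiply by the intact wells' non-neuronal count. If that contribution cannot account for your genotype difference, keep the mixture.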